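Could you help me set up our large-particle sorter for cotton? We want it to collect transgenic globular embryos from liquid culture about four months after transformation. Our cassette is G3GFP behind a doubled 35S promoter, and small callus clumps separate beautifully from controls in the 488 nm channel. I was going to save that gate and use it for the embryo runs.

That gate could discard real transformants. G3GFP becomes pale as cotton callus forms embryos, although the same promoter keeps sfGFP and Clover bright. Rebuild with sfGFP, and regenerate several independent lines of each construct alongside empty-vector controls. Run callus and then stage-matched embryos at fixed laser power and gain. Subtract each stage's control signal and divide G3GFP by sfGFP. A ratio that drops across lines implicates the protein, while loss of both signals points toward the promoter or tissue. Set your final gate on embryos, and test some rejects by PCR.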